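Can a dead cell reveal that it was recently alive? Coral algae apparently can. Those living when placed in formalin reportedly go on excluding trypan blue, whereas those already dead turn blue. The reason has not been found.

Ubiquitin joined to cysteine also defies expectation. Its bond is considered too delicate for routine mass spectrometry, but with plentiful material and no reducing agent, enough survives for identification. Both tests need less to be preserved than one would suppose.

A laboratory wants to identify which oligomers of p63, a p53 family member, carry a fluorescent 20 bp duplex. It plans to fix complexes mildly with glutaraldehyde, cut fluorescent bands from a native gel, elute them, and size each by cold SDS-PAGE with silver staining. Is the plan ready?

The detour exists only because the final step is presumed to erase a signal, the presumption that fails for algae and ubiquitin. Here SDS is the threat and bound DNA the possible survivor. Elution could lose scarce assemblies needlessly.

A pilot should come first. Despite glutaraldehyde's weak reaction with duplexes, gently fixed p53 keeps its probe on cold SDS gels, displaying size and DNA together at the tetramer and above. Unlike ubiquitin's linkage, this attachment is unidentified, so p63 may differ. Start with 0.025% glutaraldehyde for 20 minutes, and run unheated fixed, unfixed and probe-only samples at 4°C. Scan before staining. If only the fixed lane shows fluorescence at the oligomers, drop the excision.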